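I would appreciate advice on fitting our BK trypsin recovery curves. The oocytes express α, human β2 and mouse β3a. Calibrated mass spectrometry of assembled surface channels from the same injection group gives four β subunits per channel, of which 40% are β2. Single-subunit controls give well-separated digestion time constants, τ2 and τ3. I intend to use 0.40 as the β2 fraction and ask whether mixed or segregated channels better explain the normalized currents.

Use 0.40 as planned. A fraction taken from cRNA amounts would need a titration and a fitted correction, because β2 outcompetes β3a in oocytes. Yours comes from assembled surface channels, so it already describes what was incorporated.

Calculate a = exp(−t/τ2) and b = exp(−t/τ3). Overlay your data with (1 − 0.4a − 0.6b)^4 for random mixing and 0.4(1 − a)^4 + 0.6(1 − b)^4 for segregation, then compare residuals. A closer mixing curve would support shared channels, although it would not prove independent assembly.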